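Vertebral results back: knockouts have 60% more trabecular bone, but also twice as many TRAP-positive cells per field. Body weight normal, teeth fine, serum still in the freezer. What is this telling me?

My best bet is that the osteoclasts form but resorb poorly, giving a mild osteoclast-rich osteopetrosis. Normal teeth and weight fit a partial defect. There are three possibilities to separate:

1. Resorption per cell is low. Look for retained cartilage cores in the trabeculae with toluidine blue or safranin O.
2. The count is inflated because each field contains more bone surface. Recount as osteoclasts per millimetre of bone perimeter, since much of the doubling could disappear.
3. Turnover is high, with formation outpacing resorption. This should raise P1NP and the bone formation rate on calcein double labelling.

Recount first, then run TRAP5b, CTX and P1NP on the serum, aliquoting at the first thaw. High TRAP5b with a low CTX/TRAP5b ratio supports plentiful but weak osteoclasts. All three rising with a preserved ratio fits high turnover but doesn't exclude poor resorption, since numerous weak cells can raise CTX and some defects also reduce TRAP secretion. Check that samples match for age, sex, fasting and bleed time.

Whatever the serum shows, the deciding experiment is to seed equal numbers of knockout and littermate precursors on bone slices and measure resorbed area per osteoclast. If that is low, examine actin rings, acidification and cathepsin K. If it is normal, turn to the osteoblasts and the bone environment.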